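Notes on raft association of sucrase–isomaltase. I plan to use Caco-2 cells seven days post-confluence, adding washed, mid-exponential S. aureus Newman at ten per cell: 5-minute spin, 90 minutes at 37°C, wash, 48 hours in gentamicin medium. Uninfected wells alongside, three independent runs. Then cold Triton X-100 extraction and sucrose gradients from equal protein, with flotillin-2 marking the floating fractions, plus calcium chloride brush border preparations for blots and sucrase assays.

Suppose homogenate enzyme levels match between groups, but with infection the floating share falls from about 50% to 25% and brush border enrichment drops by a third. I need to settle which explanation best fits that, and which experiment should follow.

The best fit is impaired apical sorting: the enzyme is present in normal amounts, but less enters rafts and reaches the brush border. Could dying cells give the same picture? That would take extensive damage, which is unlikely here. Newman invades poorly, exposure is brief, and washing plus gentamicin prevents extracellular overgrowth. Substantial loss of brush borders or differentiation should also lower homogenate sucrase, which is unchanged.

Next I will run a pulse-chase with Triton flotation and separate apical and basolateral biotinylation on filters. This will show whether new enzyme is held inside, misrouted, or removed after normal delivery. Reduced raft association with defective apical trafficking remains the working explanation.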